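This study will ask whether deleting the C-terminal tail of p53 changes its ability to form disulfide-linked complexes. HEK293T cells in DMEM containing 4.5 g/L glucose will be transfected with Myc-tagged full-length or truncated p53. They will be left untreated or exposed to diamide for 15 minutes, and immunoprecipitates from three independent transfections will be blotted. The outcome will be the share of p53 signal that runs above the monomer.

The cultures will remain in their usual medium. Glucose becomes a problem for overexpressed p53 in these cells when the oxidant is an H2O2 bolus, which yields no clear complexes at 4.5 g/L and requires low-glucose culture. The oxidant here is diamide, which induces the complexes in high glucose, so neither an adaptation period nor a second medium is needed.

Harvest will stay at 15 minutes, because diamide-induced p53 complexes peak at about that time and largely resolve within an hour. Thiols will be blocked with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, and cells will be lysed with 100 mM iodoacetamide. Each immunoprecipitate will be run with and without reductant, and only high-mass signal that disappears on reduction will be counted.

For each lane, that signal will be divided by total p53 signal, and the value for the matching untreated sample will be subtracted. The two constructs will be compared on this induced fraction within each transfection, using standard high-glucose DMEM throughout.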